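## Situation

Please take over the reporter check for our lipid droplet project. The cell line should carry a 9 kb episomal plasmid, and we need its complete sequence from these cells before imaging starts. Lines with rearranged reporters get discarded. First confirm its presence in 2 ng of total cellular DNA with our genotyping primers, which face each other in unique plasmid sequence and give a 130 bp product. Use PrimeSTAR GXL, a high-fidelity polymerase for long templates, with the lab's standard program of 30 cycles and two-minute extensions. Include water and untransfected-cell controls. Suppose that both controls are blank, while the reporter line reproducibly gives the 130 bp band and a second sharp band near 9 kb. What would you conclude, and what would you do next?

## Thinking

The 130 bp band, with blank controls, establishes that reporter sequence is present. The larger band needs explaining before it is counted as a rearrangement, because its size reports the length of a PCR product, which need not match a primer spacing in the cells.

It cannot reasonably be the input plasmid itself. Two nanograms represents roughly 300 cells, and even a hundred copies per cell would supply well under a picogram. Mispriming on host DNA is unlikely given the untransfected control, and a chance product would have no reason to match the plasmid's length. Two minutes seems short for 9 kb, but GXL is known to be capable of extending much faster than its conservative standard timing suggests.

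A tandem dimer or integrated head-to-tail array would give this size, with one primer acting in each adjacent copy. However, an intact circle may do so too. On a circular template, the polymerase can pass the opposite primer site and continue around the plasmid. The two resulting full-length strands can anneal and have their ends filled in, producing one complete plasmid plus a second copy of the 130 bp interval. The short product should compete strongly, but a long-range enzyme could still accumulate a visible amount of the long one. A normal episome and a tandem array can therefore yield the same band, and discarding the line on this evidence risks losing a good reporter.

Either route also makes the band useful. It should contain the entire plasmid, copied from these cells by a high-fidelity enzyme, which is the material needed for the complete sequence. The prediction is a single pass through the reference, with the genotyping interval at both ends. That reading is likely, although unproven until sequenced, and it would not by itself distinguish episomal from tandem integrated copies.

The line should be kept, and the 9 kb band gel-purified from several pooled reactions and submitted for long-read amplicon sequencing. The terminal repeat should be treated as expected, and imaging can proceed if the sequence between the ends matches the reference.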